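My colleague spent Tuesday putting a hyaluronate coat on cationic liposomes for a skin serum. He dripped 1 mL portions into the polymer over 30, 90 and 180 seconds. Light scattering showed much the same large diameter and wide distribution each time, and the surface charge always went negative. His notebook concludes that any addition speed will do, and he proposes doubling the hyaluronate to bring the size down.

That conclusion is premature, because even his shortest drip may be too long. Vesicles that enter first acquire a negative coat and probably stick to the bare, positive ones that follow. This could spoil all three batches to a similar degree. The charge reversal shows only that hyaluronate adsorbed.

He should first repeat one drip alongside a four-second addition and a single fast push from a pipette. Each should go into excess polymer stirred at about 1000 rpm, with independent repeats. The best condition is the one that consistently leaves size and polydispersity nearest their uncoated values. If the fast push is no better either, his conclusion can stand. Support for fast addition comes from a different polymer, so this check matters.

Doubling the hyaluronate is also a guess. Insufficient polymer causes clumps, but a higher concentration can itself increase size. If clumping survives fast addition, he should try half as well as double, changing nothing else. Harder stirring or more dilute liposomes may help too. Finally, he should look for residual clusters by electron microscopy.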